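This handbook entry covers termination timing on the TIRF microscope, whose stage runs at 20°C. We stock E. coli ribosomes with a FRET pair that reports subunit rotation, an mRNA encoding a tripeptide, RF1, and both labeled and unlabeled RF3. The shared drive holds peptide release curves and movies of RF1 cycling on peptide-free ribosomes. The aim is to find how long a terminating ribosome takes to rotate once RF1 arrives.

1. Collect new movies with ribosomes that still carry peptidyl-tRNA. First-time termination involves a slow activation step that RF3 cannot hasten, so expect about 30 s. Ribosomes rebinding RF1 skip it, and adding release time to the archived dwells would fall roughly tenfold short.
2. Hold the stage temperature steady, because the wait shrinks to about 1 s at 30°C.
3. Record six minutes at 10 frames per second to catch both the wait and the brief later steps. Aim for dye lifetimes near 300 s, since a lifetime equal to the mean wait halves the apparent mean.
4. Omit ribosome recycling factor in one run, and score first and later bindings separately. Pooling them hides the delay.
5. Titrate RF3 from zero and fit the mean wait to τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]). Here ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are rotation rates without and with RF3. Drop 1/ka for rebinding.
6. Fix k3 by timing rotation from productive binding of labeled RF3, because the plateau gives only 1/ka + 1/k3.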